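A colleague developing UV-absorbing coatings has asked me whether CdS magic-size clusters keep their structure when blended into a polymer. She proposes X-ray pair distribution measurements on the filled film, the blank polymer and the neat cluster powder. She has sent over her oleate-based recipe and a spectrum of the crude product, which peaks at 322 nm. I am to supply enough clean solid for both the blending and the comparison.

If I simply wash her product, some clusters may become conventional quantum dots before meeting any polymer. We could then blame blending for order that I introduced, or miss real growth against a contaminated baseline. I'll make the clusters with phenylacetate from the outset, since they withstand purification better, and check that they disperse in her polymer.

That means adapting her recipe, cutting the heat before dots form and waiting for absorption to plateau. The ligand advantage is qualitative and not every lab sees it, so a test portion comes first. I'll wash minimally, try an aprotic antisolvent and require a fixed band about 10 nm wide, without a new red tail, after every wash and quick vacuum drying.

Thermal history could fool us too. Solid clusters can switch to 311 nm at 15 °C and return to 322 nm at 50 °C. I'll time the change and give film and powder matching, controlled temperatures through drying, storage and prompt scattering. Then I'll repeat the spectra and confirm that the powder's sharp correlations die out by 10–20 Å.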